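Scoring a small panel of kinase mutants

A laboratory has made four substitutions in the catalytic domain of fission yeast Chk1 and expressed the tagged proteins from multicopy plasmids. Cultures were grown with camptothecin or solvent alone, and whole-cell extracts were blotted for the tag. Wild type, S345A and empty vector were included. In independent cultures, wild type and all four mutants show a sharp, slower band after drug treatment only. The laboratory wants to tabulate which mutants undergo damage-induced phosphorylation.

The first decision is whether the extract blots are sufficient. They fall short when a mutant shows no shift. Multicopy expression leaves a smaller proportion of Chk1 in the slow form, and a mutation can make that proportion invisible even though wild type shifts on the same membrane. An apparent negative must therefore be immunoprecipitated from about 10 mg of protein and probed for both phospho-S345 and the tag.

This panel contains no apparent negatives. Every test mutant has produced enough of the slow form to be seen directly, so the existing blots can be scored as usual.

1. Identify the main Chk1 band. It should run at the size expected for the tagged protein and be missing from the empty-vector lanes.
2. Inspect the controls. Wild type should gain its upper band with camptothecin, and S345A should lack that response.
3. Compare each mutant's treated lane with its own solvent lane. Confirm that loading is similar, so that the new band reflects induction.
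4. Check that the upper band lies about as far above the main band as it does in wild type, and that it appears in the independent cultures.
5. Enter "yes" for each mutant, and state that the evidence is a damage-induced mobility shift in whole-cell extract.
6. Record survival or checkpoint delay in a separate column, since a phosphorylated kinase is not necessarily a working one.

With these routine checks satisfied, all four mutants are positive. Concentrating the proteins would consume large cultures and antibody without changing any entry.

The table should claim no more than was observed. A positive call does not mean that phosphorylation reaches the wild-type level, and a shift does not itself identify the modified residues. Any functional result also applies only to the expression system used, because a mutant that works in multiple copies may fail when integrated.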